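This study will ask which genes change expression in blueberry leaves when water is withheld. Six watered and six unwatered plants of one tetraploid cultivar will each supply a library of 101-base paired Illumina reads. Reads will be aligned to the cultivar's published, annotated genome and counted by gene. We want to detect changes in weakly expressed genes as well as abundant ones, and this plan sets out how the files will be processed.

We will trim lightly. That choice is costly when blueberry reads of this type are assembled de novo with SOAPdenovo-Trans at k = 25, where light Skewer trimming gives around half the BUSCO recovery of strict Trimmomatic trimming. Our reads will be aligned to an existing genome, so there is no assembly from which genes could be lost. For counting, light trimming is a sound default because more reads map in total.

1. We will inspect each raw library for base quality, adapter content and depth, so that failed libraries are identified before any comparison of treatments.

2. We will run Skewer in paired mode to remove adapters and only very poor read ends, discarding pairs that become too short to align usefully. All twelve libraries will receive identical settings.

3. We will align the pairs to the genome with a splice-aware aligner. We will record the number of mapped reads as well as the percentage, since harsher filtering can raise the percentage while leaving fewer reads to count.

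4. We will count fragments per annotated gene, using the strand setting appropriate to the library kit. Because a tetraploid carries closely similar gene copies, one rule for reads that map to several places will be fixed beforehand and applied throughout.

5. We will examine sample clustering for labelling mistakes and batch effects, and remove genes with too few counts to test, using a threshold chosen without reference to the treatment results.

6. We will supply raw counts to DESeq2, which accounts for library size, and compare unwatered with watered plants. We will report fold changes and call genes differentially expressed at a false discovery rate of 5%.

Weakly expressed genes have the fewest reads to spare, so retaining usable reads serves the study's aim. All libraries will go forward to alignment after the light trim.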